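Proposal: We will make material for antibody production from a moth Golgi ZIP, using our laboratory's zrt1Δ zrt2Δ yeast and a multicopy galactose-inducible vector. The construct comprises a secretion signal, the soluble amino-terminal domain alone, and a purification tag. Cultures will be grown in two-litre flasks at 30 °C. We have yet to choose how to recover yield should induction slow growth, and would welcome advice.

Review: Slow growth needs careful interpretation whenever an expressed protein can shift a metal between compartments, because its activity may be what harms the cell. An intact ER/Golgi ZIP can inhibit this host, seemingly by raising cytosolic zinc too far, and rescue with the chelator TPEN is then the most useful test.

That effect requires a route through the membrane. Your construct contains none of the membrane-spanning helices that form it, so it cannot carry zinc out of the Golgi. Handle any slowdown as a routine production problem. Build up biomass in raffinose before adding galactose, compare induction at 20 °C and 30 °C over several harvest times, and adopt whichever condition gives the most intact, soluble protein.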